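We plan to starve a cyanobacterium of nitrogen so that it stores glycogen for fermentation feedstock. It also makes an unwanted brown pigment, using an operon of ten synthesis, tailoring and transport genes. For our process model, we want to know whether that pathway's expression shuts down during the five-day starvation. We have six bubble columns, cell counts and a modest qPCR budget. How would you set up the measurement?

Best answer: Your model wants one switch setting for ten separate transcript levels. Genes strung along the same message don't necessarily behave as a unit, probably because transcription can begin or end partway along and some regions outlast others.

Nitrogen starvation can lower a cyanobacterial cluster's synthesis transcripts while leaving others level or higher, though how widely this holds is unknown. A tailoring gene might tell your model that the pathway is running while pigment per cell drops. A synthesis gene might suggest that everything is off when it isn't.

Any single assay is evidence about its own gene, operon or not, so design ten, one inside each. Run three columns starved and three fed, and sample at the same hour every day, adding a recovery point if possible. Measure pigment per cell and chlorophyll in those samples, remembering that they may lag by a day. Plot each gene separately, and use one term in the model only if they agree. If money forces you to subsample, cover every role and transcription unit, include several synthesis genes, and limit your claim to those measured.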